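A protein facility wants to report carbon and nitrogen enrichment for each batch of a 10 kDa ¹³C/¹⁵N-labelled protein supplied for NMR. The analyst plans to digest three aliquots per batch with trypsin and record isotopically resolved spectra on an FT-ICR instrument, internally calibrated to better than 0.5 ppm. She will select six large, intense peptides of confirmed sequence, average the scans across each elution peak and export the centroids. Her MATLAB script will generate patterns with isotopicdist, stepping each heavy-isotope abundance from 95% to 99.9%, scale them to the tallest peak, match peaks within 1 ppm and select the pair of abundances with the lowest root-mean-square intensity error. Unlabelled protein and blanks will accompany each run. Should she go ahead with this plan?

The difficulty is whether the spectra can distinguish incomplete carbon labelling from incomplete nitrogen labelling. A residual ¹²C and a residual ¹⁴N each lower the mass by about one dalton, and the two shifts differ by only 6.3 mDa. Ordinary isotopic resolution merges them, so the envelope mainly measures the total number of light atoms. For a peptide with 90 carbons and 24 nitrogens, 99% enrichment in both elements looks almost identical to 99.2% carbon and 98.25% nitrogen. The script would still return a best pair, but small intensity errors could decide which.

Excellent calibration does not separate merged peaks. It does locate their centroids, however, and larger departures from the true pair move these outside a tight window. The method thus depends on predicted positions being as good as measured ones. Has anyone tested the predictor against a known answer for labelled material? A fully labelled peptide provides one: add 1.0033548 Da per carbon and 0.9970349 Da per nitrogen to its unlabelled monoisotopic mass.

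Nothing in the plan reveals how that test would turn out. Experimental evidence, so far sparse, indicates that isotopicdist can be more than 5 ppm wrong for highly enriched peptides, enough to defeat her matching while the unlabelled control looks fine. No fixed correction is established.

She should switch to a direct centroid calculator such as emass, and proceed once its 100% simulation reproduces that hand calculation well within 1 ppm. Keeping the tight tolerance, she should inspect each error surface and quote separate values only when it forms a compact well.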